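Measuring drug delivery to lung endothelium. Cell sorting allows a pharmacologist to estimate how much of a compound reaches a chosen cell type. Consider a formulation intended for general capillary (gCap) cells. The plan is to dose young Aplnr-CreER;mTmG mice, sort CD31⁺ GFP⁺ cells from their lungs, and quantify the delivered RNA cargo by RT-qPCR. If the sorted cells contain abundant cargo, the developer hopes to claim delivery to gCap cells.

This assay measures delivery to gCap-enriched Aplnr-lineage endothelium and should be reported that way. The driver also labels a small arterial and venous minority, so heavy uptake there could pass for capillary delivery. Gpihbp1 and Npr3 cannot establish purity, because labeled venous cells express both. To find the source, detect the cargo in reporter sections from identically dosed mice of the same age. Identify veins and arteries by anatomy together with Slc6a2 and αSMA staining. Claim gCap delivery when the cargo lies within GFP⁺ alveolar capillary cells.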